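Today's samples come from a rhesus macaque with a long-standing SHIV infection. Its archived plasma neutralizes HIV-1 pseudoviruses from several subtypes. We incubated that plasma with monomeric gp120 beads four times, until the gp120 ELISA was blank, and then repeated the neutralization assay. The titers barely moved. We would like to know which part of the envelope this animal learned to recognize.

You may want to cross off the N332 glycan supersite, since the famous antibodies against it bind monomers. Leave it on the board. In humans, as many as half of broad plasmas that depend on this site can resist depletion. Perhaps their antibodies prefer trimers, or perhaps recombinant gp120 carries different sugars. Our blank ELISA tells us only that whatever binds this preparation has gone.

So we ask the virus directly. Take pseudoviruses the plasma neutralizes, preferably from different subtypes, and compare each with versions missing one or two supersite glycans. You need the doubles because these antibodies can fall back on a neighboring glycan. Divide each parent's ID50 by its mutant's ID50. If titers fall consistently in at least four backgrounds, believe that over the beads. Run apex mutants alongside, and judge which site dominates by the median loss and the fraction of viruses affected.

Laboratories disagree about how often adsorption misses this site, and macaques may differ from people. Check by laying the two results side by side for each animal.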